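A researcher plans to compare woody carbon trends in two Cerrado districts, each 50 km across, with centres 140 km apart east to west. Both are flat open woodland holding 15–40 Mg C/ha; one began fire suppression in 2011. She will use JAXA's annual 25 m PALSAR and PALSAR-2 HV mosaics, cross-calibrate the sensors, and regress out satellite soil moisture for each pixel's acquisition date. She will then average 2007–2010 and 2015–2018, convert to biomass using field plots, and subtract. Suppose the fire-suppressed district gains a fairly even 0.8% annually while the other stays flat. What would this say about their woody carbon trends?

Start by converting the result into what the radar measured. The period midpoints are eight years apart, so 0.8% annually is about 6.6%, or 1 to 2.6 Mg C/ha. If HV backscatter rises by roughly 1.5 to 2 dB per doubling of biomass, the districts have diverged by only 0.15 to 0.2 dB.

Next, ask what else could produce that difference. Saturation is unlikely to matter much, since L-band retains sensitivity in woodland this light and saturation would compress a gain. Flat ground removes most terrain effects. A uniform offset between the sensors should largely disappear through cross-calibration and comparison of similar districts.

The construction of the mosaics matters more. Each is assembled from roughly north–south strips about 70 km wide, generally with one acquisition supplying each pixel. Districts 140 km apart east to west therefore fall in different strips, usually imaged on different days. Each district's millions of pixels represent only one or two passes a year, and share those passes' errors. The soil moisture regression removes one component, but leaves canopy water content, wet foliage and strip calibration residuals.

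Suppose those residuals have a standard deviation of 0.2 to 0.3 dB per pass. Averaging four years halves that, but combining four independent averages in the comparison doubles it again. The uncertainty is then as large as the signal. The evenness of the gain offers no reassurance, because a strip offset would also lift a whole district together, and a shared plot calibration would simply convert it into carbon.

The result therefore does not establish that the carbon trends differ, still less that suppression caused a difference. The gain is ecologically plausible, but I am fairly confident this design cannot separate it from acquisition effects. She should report it as unresolved unless it persists against comparable, unsuppressed woodland within the same strips and dates, with uncertainty calculated across passes.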